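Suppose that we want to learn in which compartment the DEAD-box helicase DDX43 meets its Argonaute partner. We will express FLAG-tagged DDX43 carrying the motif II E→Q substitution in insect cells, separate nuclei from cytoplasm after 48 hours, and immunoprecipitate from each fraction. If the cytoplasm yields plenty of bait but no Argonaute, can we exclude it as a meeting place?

The argument relies on a disabled enzyme to report the contacts of a working one. A substitution that freezes one enzyme with its partners attached can leave a relative in a state that binds them poorly.

Here the substitution comes from Vasa, whose complexes it traps. In DDX43 it nearly abolishes ATP hydrolysis and permits RNA clamping, yet lowers Argonaute recovery. We could therefore exclude the very compartment where the proteins meet.

Use full-length wild type, and try to arrest it during extraction. Replace magnesium, which hydrolysis requires, with 1 mM EDTA, add no ATP, and keep EDTA in the washes. Check fraction markers after changing the buffer. Because nucleotide secures some partners and dislodges others, also test 5 mM magnesium acetate, alone and with ATP or AMP-PNP. Compare compartments in whichever buffer gives the best Argonaute enrichment per unit of bait over an untagged control.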